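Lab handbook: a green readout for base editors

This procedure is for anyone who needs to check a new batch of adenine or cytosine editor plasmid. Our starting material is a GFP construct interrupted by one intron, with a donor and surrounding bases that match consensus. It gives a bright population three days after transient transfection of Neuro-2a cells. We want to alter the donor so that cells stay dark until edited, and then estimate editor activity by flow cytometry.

Build the off state with two hits, arranged so that one edit removes one of them. Do not rely on a lone donor substitution. Although that cripples many natural genes, here it leaves a substantial positive population, sometimes approaching the parent's, before any editor is added. Strong flanks probably sustain U1 pairing, while high copy number makes imperfect splicing sufficient.

1. Check the last exon base, the donor dinucleotide, and intron positions three to six against consensus. Their combination determines the outcome.

2. Draw up several off states. Change both donor bases, or one donor base and a flank. Avoid altering both flanks, which can silence even a canonical donor and leave nothing to rescue.

3. Choose guides that return each candidate to a tolerated one-hit state. The canonical donor need not be restored. A suitable double mutant can serve both editors, with each repairing a different position.

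4. Clone every off state and its expected edited product. Transfect them without editor, alongside the parent and with a transfection marker. Keep only pairs with a background-level off state and a strong on state. This is the deciding test, because the rules come from one intron in two cell lines.

5. Run the chosen sensor with editor and guide, and separately with nickase or nuclease in place of the editor. Those controls must stay dark for the signal to be credited to base editing.

6. Using identical gates, divide the percent positive with editor by the percent positive for the cloned on state. That clone shows what the edited product can actually deliver. Report intensity as well, because the percentage can saturate.

7. Sequence the edited reporters, then clone and test bystander products. An extra edit in the neighboring exon can destroy fluorescence and hide activity.

Green cells do not establish normal splicing efficiency or the junction used. Those questions require RNA analysis.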